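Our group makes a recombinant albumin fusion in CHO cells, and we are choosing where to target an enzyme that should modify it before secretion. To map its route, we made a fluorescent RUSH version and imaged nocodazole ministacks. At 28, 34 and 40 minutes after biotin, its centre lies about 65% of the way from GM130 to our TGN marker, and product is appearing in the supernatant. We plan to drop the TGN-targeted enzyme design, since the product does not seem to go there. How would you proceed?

Keep that design until you have tested the route. Your measurement adds up each pool's position multiplied by its share of the signal. A stack with 35% of the product at the cis face and 65% in the TGN gives exactly your reading. Such a split is plausible because, once biotin is added, product continues to flow in from the ER.

Start with a longer time course, as this is the simplest experiment that could reverse your decision. Sample to 60 minutes and beyond if needed, until ER fluorescence has gone while the stacks can still be measured. Cycloheximide helps by reducing fresh synthesis, but stored product still needs time to leave.

In those samples, measure galactosyltransferase with your two existing markers. Product that reaches this trans-Golgi landmark and later moves past it is progressing towards the TGN. Examine single stacks as well, because widened profiles hint at several pools.

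Then prepare cells at about 34 minutes for immunogold electron microscopy. Use GM130 to find the cis side, and score the tubulovesicular area past the final cisterna as TGN, because a single marker can overlook parts of it. Calculate each compartment's percentage of the gold over more than 15 stacks, looking for accumulation at both ends.

Last, insert a furin site into a test construct so that cutting visibly changes its size, and blot cells and supernatant at successive times. Furin is concentrated in the TGN, so predominantly full-length product inside and only processed product outside favours transit. Full-length product outside is ambiguous, since lysis, inefficient cutting and bypass can all cause it. Cleavage can also occur after the Golgi.

Treat the TGN as part of the route when the late images, gold counts and blots agree. This reasoning rests mostly on HeLa work, and other groups' findings are mixed, so confirm it in your CHO line before committing to either design.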